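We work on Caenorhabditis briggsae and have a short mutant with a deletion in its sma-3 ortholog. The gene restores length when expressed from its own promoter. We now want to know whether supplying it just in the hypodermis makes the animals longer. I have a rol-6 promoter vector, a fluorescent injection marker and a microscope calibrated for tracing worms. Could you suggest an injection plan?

Build an elt-3 construct first. In C. elegans, the collagen promoters rol-6 and dpy-7 can leave a Smad mutant short despite being active in the hypodermis. Findings differ between laboratories and may not transfer to your species, so confirm expression with a reporter and run your rol-6 vector alongside.

1. Use one coding cassette throughout, with its native promoter as the benchmark.
2. Inject each hypodermal construct separately, the pharyngeal drivers myo-2 and marg-1 as a pair, and that pair with each hypodermal construct. Check that the pair stays pharyngeal in C. briggsae.
3. Found several lines per mix from fluorescent larvae.
4. Trace synchronized carriers and non-carrier siblings once all are laying, because earlier maturation exaggerates rescue.
5. Score each line as 100 × (carrier mean / sibling mean − 1).

Pay most attention to the mixtures. A construct that achieves nothing separately may add considerable length on top of pharyngeal expression. That increase would suggest a hypodermal contribution that a single injection would have missed.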